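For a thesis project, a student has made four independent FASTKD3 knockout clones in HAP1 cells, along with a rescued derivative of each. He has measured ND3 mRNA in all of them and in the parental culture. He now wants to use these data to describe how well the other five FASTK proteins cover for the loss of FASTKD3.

What might all his cultures share?

They might lack FASTKD2, as some wild-type HAP1 stocks do. Deleting FASTKD2 would then remove nothing, and his FASTKD3 clones would lack two members, potentially understating compensation.

How can he tell?

Reports conflict between laboratories, so he must test his own parent for all six transcripts and proteins, with positive controls such as 143B for FASTKD2. His conclusions can cover only expressed members.

Why repeat the blots in the clones?

Removing one member can push another up or down, making part of the phenotype indirect.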